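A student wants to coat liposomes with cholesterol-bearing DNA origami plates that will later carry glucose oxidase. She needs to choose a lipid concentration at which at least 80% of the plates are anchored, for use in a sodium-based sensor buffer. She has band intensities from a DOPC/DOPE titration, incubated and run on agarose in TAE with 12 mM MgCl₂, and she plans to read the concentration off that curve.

Question 1. Can her existing curve set the coating recipe?

It cannot do so reliably. Magnesium forms bridges between DNA and zwitterionic lipids, so some plates may have left the free band without being anchored. She could choose too little lipid and find loose plates in the sensor buffer. Spiking the mixtures with NaCl is no guarantee, because sodium escapes in the wells, where the surrounding magnesium can promote adsorption again.

Question 2. How should she obtain a curve she can use?

Above all, she must omit magnesium from plates, liposomes, gel and running buffer. She gives the plates five 400 µL washes of 50 mM HEPES, 500 mM NaCl, pH 7.6, in a prerinsed 100 kDa filter, each for roughly two minutes at 1,500 × g. She verifies by electron or atomic force microscopy that the salt has kept them folded, and she prepares liposomes in that same solution.

Holding the plates at, say, 3 nM, she adds 0, 10, 25, 50, 250 or 500 µM lipid, with cholesterol-free plates at the lowest and highest values. She allows an hour at room temperature, or more if binding is still climbing. She then runs 1.5% agarose, cast and submerged in magnesium-free 0.5× TAE, at around 65 V for 90 minutes in ice water.

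The bound fraction is 1 − I/I₀, with I the free-band signal and I₀ its value without lipid. She picks the lowest concentration reaching 0.8.

Question 3. What must she check before committing to it?

Support for this approach is qualitative, and findings vary among laboratories, so her own controls decide. Cholesterol-free plates must not shift at 500 µM, while anchored plates must form a distinct band that shifts increasingly with lipid. Repeating the cholesterol-free control with 10 mM MgCl₂ in sample, gel and tank estimates the artifact. If plates unfold, she tries additional NaCl, then the least magnesium necessary, rerunning the control each time. Finally, she confirms attachment in the actual sensor buffer.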